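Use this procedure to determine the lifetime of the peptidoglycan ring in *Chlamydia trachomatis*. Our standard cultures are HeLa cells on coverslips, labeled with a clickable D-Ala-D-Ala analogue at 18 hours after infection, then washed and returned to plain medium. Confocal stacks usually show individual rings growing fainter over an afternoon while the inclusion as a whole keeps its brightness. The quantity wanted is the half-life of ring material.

1. Confirm that 125 µM MP265 prevents labeling when given with probe. Everything depends on this block, because probe retained after washing keeps relabeling rings and can make a lifetime of minutes look like hours.
2. Pulse, wash, and chase with MP265, vehicle, or excess D-Ala-D-Ala. The last two are comparisons, since competition barely curbs relabeling.
3. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Expect most blocked signal to disappear within the first hour.
4. Wash MP265 out of additional wells at one hour, and fix after 30 and 60 probe-free minutes. Reappearing rings demonstrate active bacteria and a supply of stored or recycled label.
5. Integrate background-subtracted fluorescence per inclusion to avoid dilution by division. Fit the blocked series to L(t) = A·exp(−kt) + C, where C is the residual signal, and calculate the half-life as ln(2)/k.
6. Counterstain, assay viability, and repeat with 75 µM A22, which is more toxic, because lysis or a drug side effect could mimic turnover.
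7. Record the value as measured under synthesis arrest, since inhibition might change degradation.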